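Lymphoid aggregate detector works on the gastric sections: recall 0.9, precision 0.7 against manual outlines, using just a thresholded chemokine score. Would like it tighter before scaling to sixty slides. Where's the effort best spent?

Put the effort into the false positives, since you have a little recall to trade. Some may be real, because outlines can omit whole aggregates, even on slides with none marked, and tuning those calls away would make the detector worse. First have a pathologist, ideally a second one, review 30 to 50 on the H&E blind, shuffled with as many random crops and some outlined aggregates as controls. Sort the calls into small specks, inflamed mucosa or tumor, and real aggregates that weren't outlined. That last group only needs corrected labels, so rescore before tuning.

I would expect the cheapest gain from a spatial rule. Smooth the score over immediate neighbors, merge touching positives, and require a minimum size, starting at three spots on standard Visium or roughly 100 to 150 µm across. Check this against your smallest true aggregates.

If the false calls are larger inflamed patches, also require lymphocyte evidence, such as MS4A1 and CD79A with CD3D. Gastritis and tumors can produce CXCL9 and CXCL10 without aggregates, so give more weight to CXCL13, CCL19 and CCL21. If errors persist, add nuclear density from the H&E and combine the features in a logistic regression.

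Tune with whole patients held out, score per aggregate with a fixed overlap rule, and check that the threshold holds across sequencing depths, which will vary more over sixty slides.

I'd give this a few days and freeze the settings at around 0.85 for both measures. If you fall short, keep the sensitive version and review thumbnails of its calls, because rejecting a false one takes only seconds.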